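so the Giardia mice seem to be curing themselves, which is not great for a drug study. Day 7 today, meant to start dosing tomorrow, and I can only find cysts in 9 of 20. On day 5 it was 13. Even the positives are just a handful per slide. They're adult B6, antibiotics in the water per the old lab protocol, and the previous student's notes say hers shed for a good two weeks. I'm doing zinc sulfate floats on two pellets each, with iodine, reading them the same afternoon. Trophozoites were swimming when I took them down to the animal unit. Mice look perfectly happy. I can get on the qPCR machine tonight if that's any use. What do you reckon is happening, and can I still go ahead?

My best bet is that the infection took poorly and is now clearing, and I wouldn't dose tomorrow on those counts. If the controls cure themselves, you can't show a drug effect. Do run the qPCR tonight, since it could change that decision.

- The antibiotics may not be doing their job. Assuming this is G. duodenalis, adult B6 mice often resist or quickly clear it unless their flora is suppressed. Check the recipe, start date, bottle changes and whether they're drinking. A different supplier or room can also mean more resistant flora.
- The inoculum may have been less infective. Swimming shows the trophozoites were alive, but long passage can reduce colonization. Compare isolate, passage and dose with her notes, and thaw an early vial.
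- The floats may be missing cysts. Shedding is intermittent, so 13 versus 9 alone means little. Check that the zinc sulfate has a specific gravity of 1.18, and read slides within about 20 minutes of floating, before cysts collapse.

For tonight, extract weighed pellets from all 20, with standards, a negative and an inhibition spike, plus day 5 material if you saved any. If you can spare two or three mice, including a float negative, count trophozoites in the upper small intestine, which is the most direct test. Open a measured length in cold PBS, chill for 15 to 20 minutes, vortex and count on a hemocytometer.

If most have substantial loads, go ahead with confirmed positives, balanced by load and cage, provided enough remain per group. Keep treatment to three to five days and compare gut trophozoite counts with vehicle controls.

If loads are low, restart with a pilot of four or five mice. A usual setup is a million low passage GS trophozoites, with antibiotics started several days beforehand and continued throughout, and dosing from day 4 or 5. If you need a longer window, consider gerbils or G. muris, with a protocol amendment.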